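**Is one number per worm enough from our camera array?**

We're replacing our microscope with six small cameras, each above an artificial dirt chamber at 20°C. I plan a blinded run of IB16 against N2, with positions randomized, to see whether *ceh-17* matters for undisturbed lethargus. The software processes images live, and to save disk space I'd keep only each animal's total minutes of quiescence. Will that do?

**Best answer**

Save the frame-by-frame movement values too. IB16 can match N2 in total minutes because its background hides a shortfall that shows up in outcrossed *ceh-17(np1)*. Blinding and randomizing can't remove something the worms inherit.

Before recording, check both strains for *fln-2(ot611)* with allele-specific PCR. IB16 has it, although nobody has pinned the masking on that variant, so don't treat a negative as an all-clear.

Set the cameras to 0.5 frames per second and the stillness cutoff to movement under 1% of body size. Label still periods beyond 6 seconds as sleep and the remainder as motion. Then regress each sleep duration on the previous motion duration and compare slopes between strains. N2 sleeps longer after moving longer, while the mutant shows no detectable rise in either background. You'd be throwing that signal away.

Since you're using IB16, start backcrossing to an *ot611*-free N2 now, choosing progeny with *np1* and without *ot611*. Put all three lines into your randomized design before you rule on the gene.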